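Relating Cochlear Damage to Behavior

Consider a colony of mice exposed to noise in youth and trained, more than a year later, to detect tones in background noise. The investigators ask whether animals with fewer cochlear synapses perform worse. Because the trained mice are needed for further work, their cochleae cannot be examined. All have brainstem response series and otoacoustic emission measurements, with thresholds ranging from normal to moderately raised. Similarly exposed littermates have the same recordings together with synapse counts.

The long interval since exposure is the telling detail. By this age, synapse loss is usually broad, which the littermates' histology can confirm. Under that condition, wave 1 amplitude at 60 dB SPL is a better stand-in for the count than either the customary 80 dB SPL amplitude or the slope of the growth function. This holds despite uneven outer hair cell function. Choosing the louder stimulus adds error to the estimates and can obscure a real relationship with behavior.

Begin by establishing that wave 1 can be read at 60 dB SPL in the most impaired animals. Regress the littermates' counts on that amplitude at the same frequency. As this level has had little testing across strains, compare it with 70 and 80 by cross-validation, never dividing one animal between training and test sets. Then calculate a predicted count for each trained mouse and relate it to the masked detection threshold.

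Examine the emissions when interpreting any association. Hair cell damage and synapse loss tend to occur together, so an accurate predictor does not prove that synapses cause the behavioral deficit.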